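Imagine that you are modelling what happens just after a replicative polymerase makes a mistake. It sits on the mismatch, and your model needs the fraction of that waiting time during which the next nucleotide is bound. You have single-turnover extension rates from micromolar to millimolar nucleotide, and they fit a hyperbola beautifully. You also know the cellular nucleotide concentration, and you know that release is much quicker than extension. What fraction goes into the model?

First, get the binding constant from an experiment that watches binding. Put a harmless fluorescent reporter on the fingers domain, add excess DNA with a dideoxy primer, and titrate from far below your rate midpoint. Correct for dilution and inner-filter absorption, then fit the net Kd.

Why bother, with such a lovely hyperbola? Because rates can keep rising after the active site is full, perhaps through a second, weakly held nucleotide that speeds chemistry. Occupancy is [N]/(Kd + [N]). If the cellular concentration, [N], equals Kd, half the complexes are occupied. Substitute a midpoint ten times larger, and you predict one in eleven.

Next, collect stopped-flow and quench data with a normal primer, because the dideoxy end could account for some of the difference. Fit all the traces together, allowing an activated branch only if the gap survives, and use the normal primer's net Kd in your model. Calculate that branch's flux too, since it may be small in cells. The second site is inferred from a single system, so treat it as something to test.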